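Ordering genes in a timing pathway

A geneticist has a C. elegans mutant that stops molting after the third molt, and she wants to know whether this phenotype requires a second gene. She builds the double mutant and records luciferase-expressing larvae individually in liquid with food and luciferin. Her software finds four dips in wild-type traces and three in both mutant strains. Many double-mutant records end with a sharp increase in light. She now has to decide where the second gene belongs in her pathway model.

The model depends on how many molts the double mutant attempts. A molt usually dims the signal because luciferin intake stops, but one in which the pharyngeal cuticle fails to shed can appear as a steep rise. Counting dips would then hide suppression, and calling the rise bursting would implicate the wrong tissue.

Before drawing the pathway, check whether each rise replaces an expected fourth dip. Stop a run after the event and recover the animals, keeping each matched to its trace. Include double mutants with ordinary traces. Agar-grown siblings cannot substitute, because the defect may occur only in liquid.

Under differential interference contrast (DIC) optics, look for old cuticle attached through the mouth plug or a partly torn-out pharynx. Check the vulva for extruded tissue too. This inspection is essential because the interpretation rests on endpoint microscopy of one genotype, lin-28; lin-46.

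Score three dips plus confirmed shedding failure as three molts completed and four attempted, stating the culture conditions. Enter the second mutation in the model as a partial suppressor if it restores that fourth attempt.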